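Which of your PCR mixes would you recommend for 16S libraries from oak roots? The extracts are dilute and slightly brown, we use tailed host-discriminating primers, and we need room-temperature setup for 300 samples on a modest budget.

I'd use a hot-start Taq master mix without proofreading for the first, host-discriminating PCR. I don't sell mixes, but Promega GoTaq G2 Hot Start Colorless and Thermo DreamTaq Hot Start are economical choices that allow room-temperature setup. If your primers discriminate through 3' mismatches, expect proofreading enzymes such as Q5, Phusion or KAPA HiFi to trim those bases and let oak chloroplast and mitochondrial DNA amplify, though this doesn't happen with every primer and mix. Avoid Taq blends containing a proofreader for the same reason.

Start with 25 µl reactions containing 2 µl of extract, 0.2 µM of each primer and 0.4 mg/ml non-acetylated BSA, since the brown colour probably means tannins or humics. After activation, run about 30 cycles of 95°C for 30 seconds, annealing for 30 seconds and 72°C for 45 seconds. Choose the annealing temperature with a gradient based on the primer sequences without their tails. Bead-clean, then index for eight cycles, where a proofreader is fine.

Before ordering for all 300, try a few of your brownest and weakest extracts neat, at 1:5 and at 1:10. Stronger bands after dilution indicate inhibition. If BSA isn't enough and dilution loses the product, clean those extracts on an inhibitor-removal column or try the more tolerant Platinum II Taq Hot-Start.

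Taq's extra errors are generally acceptable for community profiling after denoising. If rare single-base variants matter, use a hot-start proofreader with a phosphorothioate bond between each primer's last two bases to block trimming, and confirm that host exclusion survives.

Budget for about 400 first-round reactions, including extraction blanks, PCR blanks, a mock community and repeats. Sequence a small pilot first, because a good band can still be mostly oak. Count chloroplast and mitochondrial reads separately, since primers that exclude one may still amplify the other, and plan your depth from the lowest bacterial fraction.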